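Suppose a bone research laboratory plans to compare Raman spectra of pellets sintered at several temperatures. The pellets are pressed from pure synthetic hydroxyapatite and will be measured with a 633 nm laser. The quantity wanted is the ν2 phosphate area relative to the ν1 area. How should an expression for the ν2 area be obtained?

Start from what scatters the light. After background subtraction, the band's area is A = P + O, where P comes from phosphate and O from organic matrix. In whole bone, O includes a shoulder near 393 cm⁻¹ and signal beneath the band, so A overstates P and the shoulder must be excluded.

Pure synthetic hydroxyapatite contains no matrix. Hence O = 0 and A = P, leaving nothing to separate. Subtract the usual baseline, integrate the entire ν2 band directly, and divide by the ν1 area, using the same limits for each pellet.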